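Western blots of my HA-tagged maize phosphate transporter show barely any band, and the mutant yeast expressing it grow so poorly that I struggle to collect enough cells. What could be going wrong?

My best bet is that the transporter is poorly made, or misfolded and degraded, leaving the mutant short of phosphate. Stop making growth depend on it while you troubleshoot. If your strain carries GAL-PHO84, grow it on selective galactose medium; if it retains low-affinity transporters, use about 10 mM phosphate. A strain lacking all five transporters can also grow in selective glucose medium with 1 mM filter-sterilized glycerol-3-phosphate, which supplies phosphorus without them. Harvest 5 to 10 OD units in log phase.

The blot may also be losing protein, and that is quickest to fix. Boiling aggregates transporters, so bead-beat with protease inhibitors and warm in SDS sample buffer at 37°C for 15 to 30 minutes. Clear at only 500 g, since a hard spin discards membranes. Include an HA-positive control and transfer the stacking gel too, as signal there means aggregation.

Toxicity is the other possibility. Compare growth with empty vector under those permissive conditions. If your construct grows worse, switch to a low-copy vector or a copper-inducible promoter, and use fresh transformants, because old cultures select for low expressers.

If growth matches the vector but the band stays faint, check that the tag is in frame, then try a yeast codon-optimized gene, since maize sequences are often GC-rich. Moving the tag to the other end and growing at 25°C can also help. As a fallback, enrich membranes at 100,000 g for 45 minutes, or express it in wild-type yeast just for the blot.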